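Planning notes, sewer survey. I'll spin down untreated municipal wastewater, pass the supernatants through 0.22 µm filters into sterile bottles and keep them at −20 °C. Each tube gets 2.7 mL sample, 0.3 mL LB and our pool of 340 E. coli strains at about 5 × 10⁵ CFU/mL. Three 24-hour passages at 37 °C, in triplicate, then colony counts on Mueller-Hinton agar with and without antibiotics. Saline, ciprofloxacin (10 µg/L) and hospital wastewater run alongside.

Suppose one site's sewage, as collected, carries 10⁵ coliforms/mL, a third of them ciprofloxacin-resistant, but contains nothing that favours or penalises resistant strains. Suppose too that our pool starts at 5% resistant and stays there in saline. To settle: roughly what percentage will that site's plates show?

If this site gave you a falsely high figure while all the controls behaved, the step to suspect would be filtration. Resistant sewage bacteria could enter through a damaged membrane or a splash into that one bottle, and neither the saline nor the positive controls would show it.

The numbers limit how much that could matter. Each 3 mL tube receives about 1.5 × 10⁶ pool cells, of which 75,000 are resistant. Completely untreated sewage would add 270,000 coliforms, of which 90,000 are resistant. Assuming similar growth, even skipping the spin, filter and freezer would only bring you to about 9%. To reach 6%, roughly a fifth of the original coliforms would have to get through.

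An intact 0.22 µm filter removes coliforms by many orders of magnitude. Even a pessimistic one in a thousand getting through would add just 90 resistant cells to your 75,000. They would need to outgrow the pool by well over a hundredfold to add one percentage point, which is unlikely against 340 E. coli strains when resistance confers no advantage. The very small bacteria that can cross these filters are generally poor competitors in 10% LB at 37 °C and are unlikely to appear on overnight plates.

You should see about 5% ciprofloxacin resistance for that site, the same as in saline. Its resident bacteria are removed before the assay, so their one-third resistance doesn't carry into your counts.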